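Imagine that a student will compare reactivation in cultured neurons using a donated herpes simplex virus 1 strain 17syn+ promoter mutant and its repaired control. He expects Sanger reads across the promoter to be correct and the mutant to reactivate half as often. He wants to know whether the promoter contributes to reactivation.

**Question 1. Would those results, reproduced many times, settle the matter?**

They would not. Pairs of this strain from one source are known to be capable of differing by roughly twelve protein-altering mutations despite correct targets. Promoter reads miss such changes, and repetition reproduces any effects they have.

**Question 2. How should he establish that his control is suitable?**

He should sequence the entire genomes of the low-passage stocks used on the neurons. Against one reference, he confirms the edit's limits and identifies unshared substitutions, indels, large deletions and foreign segments, noting coding effects and unresolved repeats. Dividing supporting reads by total reads gives each variant's frequency, with middling values suggesting a mixed stock. A suitable control shares essentially every near-fixed variant outside the edit.

**Question 3. Suppose ten coding changes are unshared. What should he conclude?**

The promoter explanation is weakened but not disproved. He should report the phenotype with background effects left open, and attribute it only after confirmation, for example when independent, sequenced mutants reactivate poorly while several viruses with intact promoters reactivate normally.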